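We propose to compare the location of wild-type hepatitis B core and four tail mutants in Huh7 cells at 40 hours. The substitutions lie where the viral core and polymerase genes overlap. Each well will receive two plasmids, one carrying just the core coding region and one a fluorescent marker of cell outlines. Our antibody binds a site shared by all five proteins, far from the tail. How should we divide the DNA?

Review: The obvious objection is that the mutations might remove the antibody's target, but that site is retained.

I paused longer over the second plasmid, because a product made in abundance can swamp the contrast being measured. A reporter designed to stay dark through degradation glows when overproduced, probably because disposal can't keep pace. With overlapping core mutations, the second plasmid often supplies polymerase, which tends to detain core in the cytoplasm and is best started below a fifth of the core plasmid's mass.

That effect requires polymerase, and neither of these plasmids makes it. The limit therefore has no bearing on your split. Use the amount of marker that ordinarily gives clear outlines, and run the standard comparison, with equal core doses, wild type stained alongside, and the usual expression blot.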